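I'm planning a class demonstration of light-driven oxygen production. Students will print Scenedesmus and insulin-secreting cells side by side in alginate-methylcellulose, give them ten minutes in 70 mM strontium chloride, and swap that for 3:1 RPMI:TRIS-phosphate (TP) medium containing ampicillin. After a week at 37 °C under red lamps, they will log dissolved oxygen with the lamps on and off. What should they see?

Your schedule has cells going from a preparation bath directly into a medium suited mainly to their neighbours, followed by a long wait. A medium that supports established cells isn't necessarily safe to enter straight after processing, and the damage may be invisible that afternoon. Here the vulnerable cells are the algae leaving strontium. Your students could put away normal-looking prints and return to find that the lamps make almost no difference to oxygen.

Scenedesmus can die gradually after this direct change into RPMI-based medium. Why is unknown, but a pause in TP prevents it. Put this in the handout: remove the strontium, immediately cover the entire print with nitrate-based TP, wait five minutes, then change to the blend. Oxygen should then be higher in the light than in darkness. Give each bench a stopwatch, because students who just rinse will lose most of the benefit.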